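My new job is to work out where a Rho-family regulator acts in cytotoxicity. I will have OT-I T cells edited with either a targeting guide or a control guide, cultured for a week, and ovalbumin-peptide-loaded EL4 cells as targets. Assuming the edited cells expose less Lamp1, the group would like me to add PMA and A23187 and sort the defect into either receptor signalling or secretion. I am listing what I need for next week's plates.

Two categories will not be enough. In cultured mouse cytotoxic T cells, these drugs switch on CD69 strongly but bring only a modest amount of Lamp1 to the surface at 90 minutes. Antigen-loaded, ICAM-bearing targets add much more, and blocking LFA-1 removes essentially all of that gain. A failed rescue would leave both contact and local TCR signalling in play.

Nor can I lean on CD69 or centrosome polarisation. Both are largely preserved without talin, although those cells form fewer conjugates and degranulate poorly even with the drugs.

Findings on the drug response vary among labs, so my first plate must establish ours. Each cell population gets medium, drugs, loaded targets, or drugs with loaded targets. I will run every condition with anti-LFA-1 and with its isotype control. The T cells get 5 minutes at 37 °C with drugs and antibody at twice the final concentration. Adding targets or medium then brings them to 10 ng/mL PMA, 1 µM A23187 and 10 µg/mL antibody. Labelled anti-Lamp1 stays in for 90 minutes at 37 °C, and CD69 staining follows.

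I also need an ICAM-1 stain of our EL4 stock. With ICAM-1-negative melanoma targets, degranulation withstands LFA-1 blockade but still requires talin, so an ineffective block would not clear adhesion.

The wells that matter most are the controls with drugs alone. If they are near-maximal, I can reasonably take an unrescued defect to the granule pathway. If targets lift them much higher, I will count conjugates, including an LFA-1-blocked reference. That means mixing differently dyed T cells and targets 1:1, spinning at 100 × g, incubating for 90 minutes at 37 °C and resuspending in 2% paraformaldehyde. The score is double-positive events over all T cell events.

A lower score sends me to adhesion, though it would not exclude a second defect in the granules. A normal score sends me to local signalling, integrin pulling, granule delivery and fusion. I will leave the defect unassigned until these plates tell me which route to take.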